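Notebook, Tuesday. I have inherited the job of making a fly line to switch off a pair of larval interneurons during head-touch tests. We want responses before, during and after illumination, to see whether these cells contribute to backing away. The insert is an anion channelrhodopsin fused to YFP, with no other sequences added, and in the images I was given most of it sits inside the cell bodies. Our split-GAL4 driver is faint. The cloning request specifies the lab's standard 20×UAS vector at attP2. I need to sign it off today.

These touch scores will come from a chain of events: GAL4 drives the opsin, some of the protein reaches the surface, and light opens that fraction to inhibit the cell. What counts is how much arrives at the membrane.

When would I hesitate over 20×UAS? I would if the silencer carried added membrane-trafficking and ER-export signals. Such a protein needs less expression, and a strong vector can overshoot and disturb behaviour before any activating light. For Aion built that way, I would begin with 5×UAS, although the evidence covers only one fly circuit.

My insert is just opsin and YFP. Nothing has been added to improve delivery, and the images agree, since most of the protein stays inside. With a faint driver too, my likely difficulty is getting enough inhibition. Dropping to 5×UAS would only make that harder.

I am signing off 20×UAS at attP2 as requested. I will rear the larvae in darkness on retinal, include the usual parental and no-retinal controls, and score backing before, during and after the light.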